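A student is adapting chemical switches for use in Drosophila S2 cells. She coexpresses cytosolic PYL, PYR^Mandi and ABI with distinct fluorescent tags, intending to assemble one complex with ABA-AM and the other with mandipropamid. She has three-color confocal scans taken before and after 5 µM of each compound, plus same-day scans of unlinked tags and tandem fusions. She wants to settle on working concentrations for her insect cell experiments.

A quick analysis of only the intended pairs could declare the switches independent while ABA-AM was assembling both complexes.

**1. Which unintended interaction should she expect?**

Micromolar ABA-AM can weakly join PYR^Mandi to ABI, even with PYL competing, probably because the engineered pocket retains some affinity for its original ligand. Mandipropamid should leave PYL without a detectable response.

**2. How can her scans reveal it?**

She should cross-correlate ABI with each receptor under each treatment, using cells with intensities within threefold. Weak binding yields a meaningful diffusion fit, whereas noise that prevents convergence scores zero. She divides the cross-correlation amplitude by each autocorrelation amplitude and takes the larger ratio, R. Efficiency is (R − R_unlinked)/(R_tandem − R_unlinked).

**3. How should she choose the dose?**

She should dilute ABA-AM stepwise, trying 200 nM, where unwanted binding may drop under a tenth while PYL still responds. That guidance comes from limited mammalian work, so she must remeasure both pairs in S2 cells, then confirm selective recruitment with the receptors anchored to different structures.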